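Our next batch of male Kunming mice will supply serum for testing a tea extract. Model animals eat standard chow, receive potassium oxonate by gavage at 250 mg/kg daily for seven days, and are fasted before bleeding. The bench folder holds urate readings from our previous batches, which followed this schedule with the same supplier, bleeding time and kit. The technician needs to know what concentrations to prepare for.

The usual approach is to borrow an earlier effect size, which fails when regimens differ, especially if injected doses are scaled to oral ones. Chow-fed ICR mice gavaged with 1.5 g/kg twice daily for one to three days can show saline-like urate at four hours, and reach only about 120 µM with added inosine. Our folder matches the planned experiment, however, so use it.

1. Take the expected control and model concentrations from those batches, because strain, route, dose, duration, diet and timing all agree.
2. Choose standards that bracket both ranges, so that low controls remain quantifiable.
3. Dose as written. This week-long schedule can raise urate in Kunming mice without a precursor.
4. Examine the kidneys, because injury can accompany the rise.
5. Verify the increase against this batch's vehicle group, since outcomes vary among laboratories and the evidence for each strain is limited.
6. Keep the established bleeding time. A fresh pilot of regimen and timing is needed only if conditions change.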